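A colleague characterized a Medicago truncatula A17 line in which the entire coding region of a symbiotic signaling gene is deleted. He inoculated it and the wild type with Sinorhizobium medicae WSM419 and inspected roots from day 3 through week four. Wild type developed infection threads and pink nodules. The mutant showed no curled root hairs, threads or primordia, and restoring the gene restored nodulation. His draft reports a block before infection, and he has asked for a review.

A nodulation time course describes a particular host paired with a particular bacterium. That matters most when a plant retains some gene function and receives a suboptimal strain, such as S. meliloti 1021 on A17. The combination can produce an early lag that shrinks with a better partner, so such mutants need a strain comparison before their defect is assigned to a stage.

Neither condition applies to this work. The coding region is gone, leaving no partial activity, and WSM419 is already a highly compatible partner. The wild type shows that the inoculum worked, four weeks of observation is ample to distinguish a block from a short lag, and complementation ties the phenotype to the gene. There is no reason to hold the draft for another strain.

The usual reading stands. He should present the curling, thread and primordium counts, state the strain and growth conditions, and report that the deletion blocks symbiosis before infection. Any later roles of the gene are untested, since these roots never reach those stages.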